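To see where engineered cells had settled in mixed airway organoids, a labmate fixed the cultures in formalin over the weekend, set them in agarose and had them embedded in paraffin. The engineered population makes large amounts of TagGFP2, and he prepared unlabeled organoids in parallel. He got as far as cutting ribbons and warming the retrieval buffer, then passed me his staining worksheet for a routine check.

Almost anyone holding paraffin sections would reach for an antibody, expecting the fluorescent protein to be dead. Yet partial survival can be enough when a cell starts with so much TagGFP2. Boiling the slides risks losing an answer available the same morning.

My advice was to leave the buffer and examine one slide of each culture. Once the wax has barely melted on a 60°C plate, he should use two rounds of xylene, followed by 95% ethanol, 75% ethanol and water, all for 3 minutes. He can then add aqueous DAPI antifade and view them without delay under widefield FITC illumination. With exposure matched and nothing saturated, real signal should fill cell shapes and clearly exceed the unlabeled organoids. Debris that lights up in red too is probably autofluorescence.

I added that the evidence concerns lung tissue, and that labs disagree about other material. His check is to immunostain the adjoining section of an organoid known to contain engineered cells. Similar patterns support direct viewing, whereas many extra stained cells, or no clear native signal, mean he needs the antibody.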